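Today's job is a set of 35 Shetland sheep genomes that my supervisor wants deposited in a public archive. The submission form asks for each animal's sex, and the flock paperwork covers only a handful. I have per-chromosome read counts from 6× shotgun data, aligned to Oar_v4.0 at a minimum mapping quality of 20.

The obvious move is a human sexing script, but its 0.80 female cutoff would strand typical ewes. Here, relative X coverage can centre near 0.74 in ewes and 0.42 in rams, regardless of depth.

I'll average the 26 length-normalised X-to-autosome ratios to get Rx, with SE = SD/√26, then plot everyone and put my cutoffs between the two clusters. I'll begin with XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, otherwise unknown. Those limits are provisional, so I'll test them against the surviving paperwork.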